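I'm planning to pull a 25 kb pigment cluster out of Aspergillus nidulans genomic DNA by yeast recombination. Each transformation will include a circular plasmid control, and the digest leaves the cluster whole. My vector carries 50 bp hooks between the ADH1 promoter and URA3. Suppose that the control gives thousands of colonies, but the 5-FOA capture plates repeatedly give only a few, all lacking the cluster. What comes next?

Most people would blame the spheroplasts, but thousands of control colonies would clear them. I'd ask instead why your homology is the length it is. A part trimmed to meet its neighbour's requirements may be barely adequate for its own task, and tuning the surrounding protocol leaves that handicap in place.

In your case the neighbour is the counter-selection cassette, which permits around 130 bp between promoter and coding sequence. Hooks within that allowance sometimes fail on GC-rich Streptomyces DNA, probably because they recombine too seldom. Fungal DNA is different, so treat this as a hypothesis, but test it before declaring your cluster unstable in yeast.

You can lengthen the homology without giving up 5-FOA. Build backbone, 1 kb left arm, ADH1 promoter, short linker, URA3, 1 kb right arm, backbone, taking both arms from inside the genomic fragment. Linearize at a unique site in the linker. Recombination can use arms set back from the ends, and reclosure still switches URA3 on. Run the old and new vectors with the same DNA and spheroplasts, and screen every colony for both ends and the middle. If the old layout was the obstacle, the new one should give complete clones.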